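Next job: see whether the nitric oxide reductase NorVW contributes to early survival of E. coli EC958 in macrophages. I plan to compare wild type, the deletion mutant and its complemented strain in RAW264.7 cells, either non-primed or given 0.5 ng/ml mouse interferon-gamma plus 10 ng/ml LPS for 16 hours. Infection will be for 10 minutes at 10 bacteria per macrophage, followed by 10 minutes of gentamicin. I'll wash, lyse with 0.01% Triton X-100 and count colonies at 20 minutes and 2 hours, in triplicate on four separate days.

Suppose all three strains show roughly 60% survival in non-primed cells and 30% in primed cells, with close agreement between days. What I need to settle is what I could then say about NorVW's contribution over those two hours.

I first wonder whether the bacteria actually meet NO, since extra killing after priming could also come from other defences. The doses are modest, but interferon-gamma and LPS act synergistically, RAW264.7 cells induce iNOS readily, and 16 hours is ample. With survival also halved, failed priming seems unlikely. Nitrite in the priming supernatant would confirm production cheaply, although attributing the extra killing to NO would need an iNOS inhibitor.

Could gentle lysis hide a difference? Triton at 0.01% may release bacteria incompletely, but that should affect the strains alike and largely cancel in the ratio of the two time points.

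I also expect Hmp to handle much of the NO in oxygenated cultures, since NorVW matters most when oxygen is scarce. That would explain a real null result and limits how far I'd generalise it.

I'd say that NorVW makes no detectable contribution to EC958 survival between 20 minutes and 2 hours in either non-primed or primed RAW264.7 cells under these conditions, while priming halves survival independently of NorVW. That leaves open a role masked by Hmp, or one later in infection or at low oxygen.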